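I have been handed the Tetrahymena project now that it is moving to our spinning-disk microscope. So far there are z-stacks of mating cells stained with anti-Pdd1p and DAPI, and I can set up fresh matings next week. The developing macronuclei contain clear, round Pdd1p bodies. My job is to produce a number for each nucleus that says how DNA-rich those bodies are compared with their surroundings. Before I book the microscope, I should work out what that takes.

The existing stacks won't answer this. These bodies are dim with DAPI, yet they stain intensely with an anti-DNA antibody, and FISH shows germline-limited DNA gathering in them. They probably concentrate DNA that binds DAPI poorly, so I could report depletion where there is enrichment. A different microscope won't change that. Nor can I trust propidium iodide untested, since the cause is unknown, and I have no correction factor.

So I need new slides, with a sequence-independent antibody against double-stranded DNA as my main label.

I'll fix around 12–14 hours after mixing, bracketing that with a short time course because the bodies are mostly gone by 15–18 hours. I'll co-stain with anti-Pdd1p from a different host and keep DAPI for comparison. Then I'll titrate antibody and permeabilization until the contrast settles. If only the rims light up, I should suspect poor penetration.

For analysis, I'll pick cells with discrete foci and outline the bodies in single sections using only Pdd1p. Any nuclear mask made from DAPI needs its holes filled, or I may throw away the very objects I want. With identical regions in both DNA channels, I'll calculate:

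R = (mean body intensity − background) / (mean nucleoplasm intensity − background).

I expect the antibody to give more than 1 and DAPI less than 1, and I'll report both.

I also need controls. DNase should erase the antibody signal, while RNase should leave it. A slide without anti-DNA antibody will expose bleed-through or cross-reaction from Pdd1p. On parallel slides I'll do FISH for a repeated eliminated element, then immunostain for Pdd1p. Overlap would place that DNA in the bodies without telling me total DNA or whether it has been excised.

The evidence behind this is qualitative, and my ratio isn't a validated assay. Since accessibility and DNA conformation affect antibody binding, I'll label the axis "relative staining."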